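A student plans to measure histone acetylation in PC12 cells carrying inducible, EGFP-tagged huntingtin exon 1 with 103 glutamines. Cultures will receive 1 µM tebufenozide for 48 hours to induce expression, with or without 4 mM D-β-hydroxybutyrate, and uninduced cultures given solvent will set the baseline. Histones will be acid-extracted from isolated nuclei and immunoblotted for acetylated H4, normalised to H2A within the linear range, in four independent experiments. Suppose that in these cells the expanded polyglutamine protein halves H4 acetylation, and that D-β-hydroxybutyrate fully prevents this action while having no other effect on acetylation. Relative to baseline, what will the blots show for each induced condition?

Let's walk through what touches these cells. Solvent is matched in the baseline, but tebufenozide and the EGFP-tagged transgene appear only on induction, so could either lower acetylation by itself? Tebufenozide activates an insect ecdysone receptor that mammalian cells normally lack, and the engineered receptor acts on a tiny fraction of chromatin. To distort a twofold change, it or the burden of expression would have to shift bulk H4 acetylation by tens of percent. That is unlikely at 1 µM with an ordinary tag. An induced short-polyglutamine line would document specificity, but we have no reason to change the prediction.

Next, D-β-hydroxybutyrate can inhibit deacetylases, which might push the signal above baseline. Here we have stipulated that it has no other effect on acetylation, so we can set that aside.

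Finally, we could lose acetyl groups while isolating nuclei. Cold, quick handling with a deacetylase inhibitor limits this, and all samples share the procedure. Acid extraction preserves acetyl-lysine, while H2A corrects for histone recovery, including differences in surviving cell number.

So we expect the acetylated H4 to H2A ratio to be about 0.5 of baseline with induction alone, and about 1.0 with induction plus D-β-hydroxybutyrate.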